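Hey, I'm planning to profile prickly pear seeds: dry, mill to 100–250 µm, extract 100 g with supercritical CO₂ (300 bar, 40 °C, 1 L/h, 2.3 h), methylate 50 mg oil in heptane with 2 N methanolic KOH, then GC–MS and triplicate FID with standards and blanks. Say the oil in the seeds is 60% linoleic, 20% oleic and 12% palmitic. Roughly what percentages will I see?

Supercritical CO₂ can fractionate lipids, so an incomplete extraction could in principle skew the profile. Here, however, the fatty acids are mostly combined in mixed triacylglycerols of similar size and solubility. Shifting linoleic acid by even five points would require strong discrimination among them, which is unlikely at 300 bar with finely milled seed. Incomplete extraction would mainly reduce yield, with composition moving by roughly a point or two. Oxidation should also be slight at 40 °C in CO₂.

Methanolic KOH converts glyceride-bound fatty acids to methyl esters but leaves free fatty acids as soaps. This would matter only if the free acids were both plentiful and different in composition, which is unlikely in sound, dry seeds extracted soon after milling. FID responses per unit mass are nearly equal for these C16 and C18 esters, and the standards allow small differences to be corrected.

The result should be about 60% linoleic, 20% oleic and 12% palmitic acid as shares of total fatty acid methyl esters, each within roughly one or two percentage points, with about 8% other fatty acids.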